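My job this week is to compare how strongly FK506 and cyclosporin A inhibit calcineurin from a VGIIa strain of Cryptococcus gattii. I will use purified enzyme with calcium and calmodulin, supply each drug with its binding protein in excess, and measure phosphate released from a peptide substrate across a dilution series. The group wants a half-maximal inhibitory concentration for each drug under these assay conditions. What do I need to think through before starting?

Each point on these curves comes from enzyme releasing phosphate in a tube, so a lower initial rate means less calcineurin activity.

The strain's lineage gives me a moment's pause. In one tolerant VGIIa strain, and possibly others, the drugs impair growth on agar at 37°C less than deleting calcineurin does, with the clearer gap for FK506. If I were using colony growth to decide whether the fungus needs the enzyme, two weak responses could mislead me. I would then want two independent deletion mutants, compared with their parent on plates and in liquid.

But my enzyme is purified, and I am reading its activity directly. Nothing is being inferred from growth, and nobody is asking what the cell can live without. Mutants would add nothing to these numbers.

I need the ordinary controls: a no-enzyme blank, matched solvent, each binding protein without drug, and a time course confirming linear rates. I will run replicate dilution series, normalize to vehicle, fit the curves as usual and report the two concentrations at face value.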